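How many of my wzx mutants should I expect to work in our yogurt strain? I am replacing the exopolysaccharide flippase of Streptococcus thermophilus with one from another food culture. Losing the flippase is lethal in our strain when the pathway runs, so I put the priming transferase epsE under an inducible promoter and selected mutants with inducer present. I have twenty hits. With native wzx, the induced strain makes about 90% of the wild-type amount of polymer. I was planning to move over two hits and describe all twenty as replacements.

Calling all twenty replacements would claim something you have not tested, and most could fail once epsE is under its own promoter.

The 90% figure makes it look as though a mutant needs to handle only about a tenth more traffic. But you obtained it with native Wzx, so it says little about what a poor flippase needs to keep a cell alive. Your mutants may be barely surviving on a fraction of that output. A downstream bottleneck could also conceal a much larger difference in precursor supply. These are plausible but unproven explanations, and there is too little evidence to predict your success rate.

Here is how to find it.

1. Remove hits that make no exopolysaccharide and retransform the rest. Rescue at this stage applies only to the inducible epsE strain.
2. Compare each with both wild type and the selection strain carrying native wzx, looking at polymer per cell mass, colony size and cell shape. Low producers are suspect even if they plate well. Normal-looking ones may fare better.
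3. Make the strain that will settle the question. Leave epsE under native control and add an inducible native wzx elsewhere. With inducer present, swap each mutant into the normal wzx locus, preserving its promoter and ribosome-binding site. The backup keeps you from selecting suppressors as you build.
4. Plate dilution series with and without inducer, with native wzx and the unmutated foreign gene as controls. Record colony size and uninduced counts divided by induced counts. Do this for every remaining allele, since your chosen two would tell you only about themselves.
5. Remove the backup from the strains that grow, in case leakage was sustaining them, and check again for polymer.

Publish the number that rescue with inducible epsE and the number that rescue with native epsE separately. Until you have both, call the hits partially functional.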